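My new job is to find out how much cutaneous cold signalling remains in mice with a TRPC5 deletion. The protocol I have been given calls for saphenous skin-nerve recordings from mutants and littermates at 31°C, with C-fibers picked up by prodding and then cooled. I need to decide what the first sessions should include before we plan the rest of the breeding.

The word "remains" makes me cautious. In TRPM8 knockouts, prodding and then cooling can miss fibers that fire about three times the ordinary number of spikes, although they do respond to prodding. One hunch is that a bath like ours adapts them before the ramp, and another is that there are too few to hit reliably. For TRPC5 I only suspect a similar gap, but looking costs little.

The essential change is to search the same filaments both mechanically and with ice, at 33–35°C. I'll turn up the flow, split until each filament has C-fiber activity and one to five mechanical fields, and adjust the gain on those. Then I'll guide a 1 cm³ cube slowly above the corium, keeping it clear of the tissue. A sudden, lively discharge marks a spot to ring. I'll make sure it is one unit, take it down to about 7°C over 60 seconds and check its mechanical sensitivity.

Anything above three spikes is a response. I'll compare spike totals, peak rates, thresholds and the portion fired in seconds 16–60. The class I'm watching for starts near 32°C and puts about a quarter of its spikes in that window, against more than half for ordinary responders.

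Every strong, adapting unit gets cooled from 34°C and from 30°C, with the order balanced across units. If the lower start wipes out the strong response, any prevalence sample from that baseline has to be redone.

Only prodded units go into my percentage. Ice gets its own tally of positive filaments over filaments tested, with baseline and effort matched between genotypes.

If about 100 filaments yield nothing extra, I'd bet prodding is enough for mechanosensitive fibers at that temperature. If extras appear, my first try will be both searches in the warmer bath for all animals. I'll start with the paired check and hold off breeding for a second survey.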